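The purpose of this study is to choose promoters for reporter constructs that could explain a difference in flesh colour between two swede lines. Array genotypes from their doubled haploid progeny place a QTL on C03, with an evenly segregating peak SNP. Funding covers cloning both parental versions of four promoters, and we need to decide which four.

Promoter selection will wait until we know that two parental versions exist. A deleted or replaced C segment can retain an apparently normal SNP, probably through signal from A, although the frequency of this is unknown. First, we will inspect markers removed for missingness, seeking a physical run absent from one parent and the same half of its progeny. Second, we will co-amplify A and C from each parent and sequence across their differences. Paired peaks and normal neighbours will allow cloning to proceed. A-only traces will redirect us towards confirming loss and assessing gene dosage.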